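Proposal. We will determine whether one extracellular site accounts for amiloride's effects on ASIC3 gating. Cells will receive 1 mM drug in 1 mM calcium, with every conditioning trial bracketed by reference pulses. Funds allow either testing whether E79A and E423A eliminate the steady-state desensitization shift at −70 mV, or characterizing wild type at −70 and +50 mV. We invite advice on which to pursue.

Review. Current rundown is the customary objection, but your bracketing pulses will track it. I am more troubled that the first option treats a mutant as the normal system minus exactly one ability. Abilities rely on common machinery, and when several fail together, the one under study looks more essential than it is. A Zymomonas strain lacking the catalytic portion of ATP synthase seems an ideal blank for that enzyme. Yet its other ATP production is also poor, for unknown reasons, so subtracting it can overstate the synthase's share.

Your intended blanks for binding have a comparable weakness. Each moves the desensitization midpoint by half a pH unit or more unaided, and may abolish the drug's shift by disrupting gating. You would announce a single extracellular site and overlook a probable pore contribution.

Please fund the second option, treating every effect as a separate question. From pH 8, condition for 20 seconds with or without amiloride and test at pH 6, checking longer conditioning because the drug slows equilibration. Use the same pipette solution throughout. Expect the shift to all but disappear at +50 mV, where block weakens, so space points 0.05–0.1 units apart near the midpoint. At both voltages, also measure the slowing of desensitization and the enhanced pH 7 to pH 6 current ratio, which persist when the shift does not.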